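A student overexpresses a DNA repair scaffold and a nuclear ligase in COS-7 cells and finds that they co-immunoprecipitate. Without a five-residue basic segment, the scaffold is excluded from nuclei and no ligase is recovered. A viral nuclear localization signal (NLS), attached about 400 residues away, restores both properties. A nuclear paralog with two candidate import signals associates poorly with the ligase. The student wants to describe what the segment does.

**Question 1. Does the restored co-IP show that the segment is needed only for import?**

It does not. The viral NLS restores location, but it also supplies a basic motif resembling the missing one, and it might take over that motif's part in binding. Distance along the chain offers no protection, because a short motif may work from either site. With these data alone, the student should report the binding role as unresolved. Replacing the whole segment with alanines would also block import and require the same ambiguous rescue.

**Question 2. Which experiments would separate the two functions?**

First, align the segment with the four-residue classical monopartite NLS core. Importin relies on basic residues at positions one, two and four, leaving three as the variable position. A bipartite or nonclassical signal would need its own tolerant positions identified beforehand.

Second, alter position three alone in the intact scaffold, adding no NLS. Make an alanine version and a milder version, borrowing the latter residue from the paralog's NLS.

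Third, image both mutants to verify that they are nuclear, and compare ligase recovery with that of wild type and the deletion. This is the decisive comparison.

Fourth, rewrite each of the paralog's candidate signals, separately, to match the scaffold's segment. Confirm that localization is unchanged and test for improved co-IP.

**Question 3. What could the student conclude?**

A mutant that remains nuclear but loses the ligase implicates the segment beyond import, whatever the rescue showed. A gain in the paralog adds support, whereas failure may just reflect obstruction by a neighboring domain. If the point mutants associate normally, the untouched basic residues could still serve both functions.

None of these outcomes proves direct contact or importance in the organism. The evidence behind this approach is also narrow: substitution by an added NLS remains a hypothesis, and the frequency of misleading rescues is unknown.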